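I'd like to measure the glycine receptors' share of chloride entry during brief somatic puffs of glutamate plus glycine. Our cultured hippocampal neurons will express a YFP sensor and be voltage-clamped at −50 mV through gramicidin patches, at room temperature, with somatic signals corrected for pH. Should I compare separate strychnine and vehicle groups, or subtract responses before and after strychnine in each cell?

Either subtraction would mislead if the blocker also changed what other pathways contribute. The nuclease inhibitor mirin, for instance, protects reversed DNA replication forks but possibly encourages their formation too, exaggerating how many were being degraded. In a freely responding neuron, strychnine removes a shunt and lets glutamate depolarize further, probably increasing chloride entry elsewhere.

For that to happen, the voltage must be free to move. Your soma will be at −50 mV with or without strychnine, so the ordinary subtraction holds.

Choose the within-cell comparison, which removes variation between neurons. Record a control response, let chloride recover, add strychnine and repeat the puff. Report the fraction lost as the strychnine-sensitive share at that voltage.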